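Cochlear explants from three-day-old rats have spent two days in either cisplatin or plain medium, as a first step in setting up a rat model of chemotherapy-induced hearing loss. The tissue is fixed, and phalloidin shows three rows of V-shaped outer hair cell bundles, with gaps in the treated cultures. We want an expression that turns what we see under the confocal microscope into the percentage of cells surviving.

Add an antibody against myosin VIIa, and count a bundle as a survivor only when it has its own labeled cell body. The reason follows from how the image forms.

Phalloidin marks actin in the bundle and cuticular plate. Cisplatin can decapitate a hair cell, leaving these structures at the surface with no body beneath. The bundle count B is therefore the sum of intact cells I and remnants R.

Define d = R/B, so that I = B × (1 − d). Writing t for treated and c for control, and dividing one group mean by the other, gives:

It/Ic = (Bt/Bc) × (1 − dt)/(1 − dc).

The bundle ratio thus overstates intact survival whenever treatment raises d. If dt were 0.08 and dc zero, an apparent 75% would be 69%. A second counter would not help, because both would see the same remnants.

To obtain the terms:

1. Label treated and control explants with both phalloidin and the antibody.
2. Choose equal lengths at matched positions, such as 220 μm located 20% of the way from each end. Keep the regions separate, since damage can vary along the cochlea.
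3. Collect stacks from the bundles through the bodies. Read single planes, because a projection can lend a remnant its neighbor's body.
4. Tally bundles with bodies (I), bundles without bodies (R), and bodies without bundles. Report the last separately, as they may be injured but alive.
5. Calculate 100 × mean treated I / mean control I, and report d for each group.

In neonatal mouse explants, expect decapitation in roughly 7% of cells with cisplatin and 2% with gentamicin, for which bundles alone can suffice. These figures rest on thin evidence and may not transfer to rats, so use your own d. The result describes cells intact at fixation and does not establish their function or later fate.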